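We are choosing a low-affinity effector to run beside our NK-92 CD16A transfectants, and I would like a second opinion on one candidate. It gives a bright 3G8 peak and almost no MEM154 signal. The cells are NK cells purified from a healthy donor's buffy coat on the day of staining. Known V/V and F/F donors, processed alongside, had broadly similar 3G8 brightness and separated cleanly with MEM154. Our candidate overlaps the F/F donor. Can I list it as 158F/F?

These patterns arise because 3G8 binds both CD16A variants, whereas MEM154 binds strongly only to V. Weak MEM154 staining becomes unreliable on NK-92 transfectants, where even V can stain poorly, probably because receptor density is low. Your candidate consists of fresh primary NK cells, as bright with 3G8 as your donor controls, so that concern does not apply. Divide each antibody's geometric mean fluorescence by its isotype control's, record the match to the F/F reference, and list the candidate as 158F/F by phenotype. You can go ahead with your assay.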